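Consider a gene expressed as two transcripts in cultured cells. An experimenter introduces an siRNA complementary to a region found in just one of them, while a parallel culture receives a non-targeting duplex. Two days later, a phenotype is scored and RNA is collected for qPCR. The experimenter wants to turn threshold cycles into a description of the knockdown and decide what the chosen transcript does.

Begin with what a threshold cycle records. If product doubles each cycle, halving the template adds one cycle. Subtracting the reference gene's Ct gives ΔCt, and subtracting the control's ΔCt gives ΔΔCt. Abundance relative to control is therefore 2^(−ΔΔCt). Call this T for the target and S for its sibling.

It is tempting to set S = 1 because the sibling lacks the binding site. However, its abundance reflects synthesis and decay in a cell responding to the siRNA. Siblings often rise with one siRNA and fall with another, reproducibly, even from a separate promoter. Compensation is an unproven explanation, and indirect seed-mediated effects are possible. The sibling usually moves less than the target and sometimes stays put, but the evidence is too narrow to supply a numerical range. S is thus a second unknown for every siRNA, and the procedure follows.

1. Because S depends on the reagent, pilot preferably four siRNAs per isoform separately. Include a non-targeting control and a pool against all isoforms.

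2. Because T cannot predict S, assay both isoforms and a shared region in every sample.

3. To distinguish shifts from noise, include an independent control transfection and perform three independent experiments. Accept recurring shifts that exceed control variation.

4. Baseline amounts A and B become AT and BS, so their ratio changes by T/S. Report all three values. A hypothetical T of 0.2 gives about 0.14 if S is 1.4, but 0.29 if S is 0.7.

5. The relative total is (AT + BS)/(A + B). With f = A/(A + B), check that the shared region approximates fT + (1 − f)S.

6. Selectivity requires T below both 1 and S. About equal falls amount to whole-gene knockdown.

7. Compare the phenotype with T, S and T/S. Attribution is strongest when it survives sibling movement in either direction and differs from the effect of sibling knockdown.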